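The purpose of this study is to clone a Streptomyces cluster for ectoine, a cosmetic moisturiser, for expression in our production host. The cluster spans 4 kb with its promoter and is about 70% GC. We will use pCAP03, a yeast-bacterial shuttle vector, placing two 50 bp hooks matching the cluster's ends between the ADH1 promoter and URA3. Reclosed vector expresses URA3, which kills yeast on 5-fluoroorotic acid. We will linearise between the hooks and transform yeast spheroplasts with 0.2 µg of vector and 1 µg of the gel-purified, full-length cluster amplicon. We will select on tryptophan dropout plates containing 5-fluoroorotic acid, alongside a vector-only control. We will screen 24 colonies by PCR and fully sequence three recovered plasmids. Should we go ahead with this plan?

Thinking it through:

Will the vector meet enough insert? Taking pCAP03 as roughly 11 kb, 0.2 µg is about 30 femtomoles, while 1 µg of a 4 kb amplicon is about 380. That is more than a tenfold excess of purified insert, with both ends matching the hooks. Fifty bases of homology is ample for yeast recombination. High GC content could encourage mispairing, but there is very little competing DNA here, and the vector supplies its own yeast replication origin, so the insert need not contain one.

Could empty vector survive the selection? The two hooks total 100 bases, within the roughly 130 that this promoter arrangement tolerates, so reclosed or uncut vector should express URA3 and die. Some molecules will lose URA3 function through end resection or mutation and escape. With so much insert available, I expect these to be a minority, and the vector-only plate will show their frequency. Even if only a quarter of colonies were correct, the chance of finding none among 24 would be about one in a thousand.

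Might correct clones be killed too? They would have to keep making Ura3, but the insert puts 4 kb between the promoter and its coding sequence. Yeast is very unlikely to translate URA3 from the far end of such a transcript, and GC-rich bacterial DNA is a poor source of accidental yeast promoters. Ectoine itself is a benign compatible solute, so stray expression during recovery in E. coli is not worrying either.

What about mutations carried in from PCR? With a proofreading enzyme making around two errors per million bases per doubling, 4,000 bases over twenty doublings gives 0.16 errors per molecule. About 85% would be clean, so all three sequenced plasmids being faulty is well under a one percent chance, and full sequencing would reveal it.

None of these concerns is large enough to justify a change. I am confident that you should recover a correct clone, so yes, proceed with the plan as written.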